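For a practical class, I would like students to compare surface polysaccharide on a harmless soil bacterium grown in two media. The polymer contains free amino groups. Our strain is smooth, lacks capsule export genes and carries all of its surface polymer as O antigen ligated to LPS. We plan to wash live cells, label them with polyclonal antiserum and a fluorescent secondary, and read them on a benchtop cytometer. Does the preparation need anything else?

Your live staining plan is suitable. Formalin treatment before washing is useful when an amino-bearing polymer forms a loose capsule, as in deep-rough strains, where handling probably strips it away. Your polymer is covalently attached to LPS, so it will stay through ordinary washes.

Incubate washed cells with titrated antiserum for an hour at 4°C, wash, add secondary for an hour on ice, then wash and acquire. Include preimmune serum and a polymer-negative control, and compare the media after subtracting each sample's secondary-only mean.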